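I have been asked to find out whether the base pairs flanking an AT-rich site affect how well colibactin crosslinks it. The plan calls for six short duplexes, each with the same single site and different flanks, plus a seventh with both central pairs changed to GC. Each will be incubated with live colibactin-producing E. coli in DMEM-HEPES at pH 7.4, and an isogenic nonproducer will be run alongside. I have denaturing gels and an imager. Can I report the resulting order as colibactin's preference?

My first thought is whether the reagent speaks for colibactin. That becomes a real problem when a stabilized analog stands in for it. The mostly cyclized, methylene-linked analog at pH 5 robustly crosslinks GC-centered sites that bacterial colibactin at pH 7.4 leaves almost untouched. I would put that down mainly to the lost central charge, though cyclization or the assay conditions could be behind it.

Here, however, the bacteria supply colibactin itself, at pH 7.4. There is no substitute molecule whose preferences could enter my result, so I have no surrogate to validate. The ordinary assay answers the question.

I will grow the producer and nonproducer to an OD600 of 0.4–0.5. For each duplex, I will add 60 μL of culture to 2 μg of DNA in 140 μL of DMEM-HEPES at pH 7.4 and incubate for 5 hours at 37 °C. Each duplex also gets a nonproducer tube and a medium-only tube. Within a replicate, all seven will receive the same culture so that their exposures are comparable.

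Next I will recover the DNA, run the denaturing gel and measure both bands in every lane. Percent crosslinking is 100 × crosslinked intensity / (crosslinked + uncrosslinked intensity). The exposure needs to be subsaturating, because good sites would look alike if they all approached completion. If that happens, I will reduce the exposure and repeat.

The seventh duplex is a suitable negative site. Colibactin tolerates one central GC pair but almost completely fails with two, so I expect little or no crosslink band there. I will describe any empty lane as showing no detectable crosslinking, since adducts on one strand could still be present.

I will go ahead as planned, repeat with independent cultures, and report the order as colibactin's flanking preference on these duplexes.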